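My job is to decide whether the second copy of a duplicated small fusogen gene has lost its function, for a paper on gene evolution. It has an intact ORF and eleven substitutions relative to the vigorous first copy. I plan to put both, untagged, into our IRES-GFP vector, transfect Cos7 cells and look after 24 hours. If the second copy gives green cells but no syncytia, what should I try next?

The argument would rest on telling a little activity from none, using a construct that only the vigorous copy has shown to be adequate. Where an assay has a detection floor, identical treatment need not be equally informative. The stronger sample can stay above the floor while the weaker drops beneath it.

A copy that has drifted could easily be weak. And IRES-GFP can turn a weak fusogen into an apparent negative, with no tag present and plenty of green. Perhaps it lowers expression of the upstream ORF, but the cause is unknown. I might publish loss of function when the truth is reduced function.

Waiting longer is tempting, but does not reliably recover such negatives. Tagging the reporter construct would keep the cassette and add a change that can mislocalise the protein.

So my next step is to express each copy untagged and alone on its transcript, in the same backbone, and let that decide. I will include empty vector, check transfection with GFP in separate wells, and stain nuclei and F-actin at 18 and 48 hours. If the second copy reproducibly fuses only in this format, I will call it fusogenic with construct-dependent detection. If it still fails while the first works, I will report no detectable fusion under those conditions, and then investigate expression and surface delivery.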